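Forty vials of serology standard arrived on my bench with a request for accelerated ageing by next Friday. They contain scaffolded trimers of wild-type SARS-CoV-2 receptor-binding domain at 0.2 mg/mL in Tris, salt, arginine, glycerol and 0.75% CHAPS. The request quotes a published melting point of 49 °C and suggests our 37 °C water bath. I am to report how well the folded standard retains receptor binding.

That melting point belongs to detergent-free protein. With 0.75% CHAPS I should expect about 37 °C, so the bath would immediately unfold around half my standard. I will plan on 25 °C instead. The apparent 12 °C drop may partly reflect other buffer differences, and detergents push different proteins in different directions, so it needs verifying here and again for any other formulation. Before starting, I will record fluorescence melting curves in our buffer, with and without CHAPS, then incubate below the onset of unfolding, 10–12 °C short of our own midpoint.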